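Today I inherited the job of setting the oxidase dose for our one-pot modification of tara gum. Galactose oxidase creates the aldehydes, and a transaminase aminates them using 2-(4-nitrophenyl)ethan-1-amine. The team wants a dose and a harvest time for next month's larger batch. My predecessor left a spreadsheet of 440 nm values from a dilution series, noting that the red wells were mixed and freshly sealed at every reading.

Both decisions rest on product curves, so can I trust these? The red material is a precipitate. Mixed into the liquid, it gives opaque wells and only rough numbers, and whatever stuck to the old seals was thrown out. I cannot correct for that afterward.

I need a rerun in which the solid collects on the seal, where it forms a transparent layer. That means shaking the plate upside down and keeping one film from start to finish.

First I'll make quadruplicate 200 µL mixtures at each oxidase dose, containing gum, 10 mM donor, 20 µM pyridoxal phosphate and 0.15 mg/mL transaminase in 50 mM HEPES, pH 7.5. I'll include blanks and 0.1–1.0 mM pyruvate standards, allowing those about 24 hours to react fully.

Next I'll seal tightly with optically clear adhesive PCR film, take a baseline, and incubate inverted at 37 °C and 600 rpm with the adhesive wetted. At intervals up to 36 hours, I'll set the plate upright, average nine spots per well at 440 nm through the attached film, and flip it back.

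The standards give me a line, so product is blank-corrected absorbance minus intercept, all divided by slope. If it exceeds 1.0 mM, I must lower the well volume and recalibrate. I'll express conversion against all oxidizable residues and say so, since the number actually oxidized may vary with dose.

Could gelling distort the comparison? It can keep precipitate from reaching the film. At the very end, I'll remove the film, rinse it with water, and read it on a clean plate, then read the leftover liquid. If much color remains behind, I'll step the oxidase down until yield begins to drop.

I'll propose the lowest dose that preserves yield, harvesting where its curve flattens. Evidence that donor consumption matches polymer amination is thin, so that condition needs direct product analysis before scale-up.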